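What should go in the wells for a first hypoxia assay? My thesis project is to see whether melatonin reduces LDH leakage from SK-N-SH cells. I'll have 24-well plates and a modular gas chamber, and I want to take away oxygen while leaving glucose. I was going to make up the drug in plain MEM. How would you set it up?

**Best answer:** Add 10% fetal calf serum to that MEM, deoxygenate it, and allow 48 to 72 hours. Without serum, SK-N-SH cells can survive three days of hypoxia almost unharmed, probably because resting cells spend less ATP making protein. Melatonin would have little to rescue.

Not every lab sees this, so first try both media, in air and hypoxia, on equally seeded wells. Measure LDH daily for three days against each condition's own blank and lysed maximum. Stay with serum unless plain MEM gives clear injury above its air control that is at least as great.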